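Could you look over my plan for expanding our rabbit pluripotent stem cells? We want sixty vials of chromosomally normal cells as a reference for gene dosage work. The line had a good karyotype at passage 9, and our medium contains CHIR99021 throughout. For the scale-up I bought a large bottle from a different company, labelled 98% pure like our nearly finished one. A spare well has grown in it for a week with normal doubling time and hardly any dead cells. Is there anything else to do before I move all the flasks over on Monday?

Please hold off moving the flasks until you have compared chromosomes under the two products. In rat ES cells, changing CHIR99021 supplier can leave about twice as many cells aneuploid, or more, after only three passages or so. The labels can match and the cultures can look healthy, so your spare well does not settle it. The evidence is narrow, and I cannot say whether rabbit cells behave similarly, but an aneuploid bank would be useless as a dosage reference.

Freeze your working cells or keep them on the original product. Save what remains of that bottle for the control, and buy more if it will not last.

On Monday, thaw a karyotyped vial and divide it between two media whose only difference is the inhibitor's source. A second thaw would make a useful replicate. Passage both sides at least three times. That takes about six days for rat cells, but follow your line's schedule.

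Ask your cytogeneticist to G-band both without knowing which is which and to report the individual chromosomes gained or lost. Request about 55 metaphases each. The customary twenty catch only very large effects, while 55 give you roughly an 80% chance of detecting a 25-point loss of euploidy.

Call the old and new euploid fractions a and b, and their metaphase counts m and n. Your estimated loss is a − b, with an approximate 95% margin of 1.96 × √[a(1 − a)/m + b(1 − b)/n].

Decide now what minimum euploidy the bank needs and how much loss you could accept. Use the new bottle only if b reaches that minimum and the loss plus its margin stays within your limit. If the interval straddles the limit, count more metaphases. If the product fails, expand unexposed cells in the original one.

Finally, file supplier and lot with each result, and karyotype the finished bank before anyone uses it.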